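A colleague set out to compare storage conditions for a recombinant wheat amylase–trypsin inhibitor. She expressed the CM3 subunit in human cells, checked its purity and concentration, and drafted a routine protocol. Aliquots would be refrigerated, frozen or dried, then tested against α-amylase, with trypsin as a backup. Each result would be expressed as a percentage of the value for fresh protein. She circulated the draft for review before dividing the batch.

The target enzyme should change. Both her first choice and her backup may be unaffected by fresh human-cell CM3, making good and bad storage look identical. Pichia-made 0.19, CM1 and CM3 can be equally inactive against them. Missing partner subunits, tags, glycosylation or folding might be responsible, so a negative result would not by itself show damage.

Her best prospect is α-glucosidase. She should preincubate the yeast enzyme with serial dilutions of CM3, add p-nitrophenyl-α-D-glucopyranoside near or below its Km, and follow absorbance at 405 nm. With no-enzyme slopes removed, inhibition equals 1 − (sample rate / matched buffer rate), and the percentage preserved equals 100 × IC50(fresh) / IC50(stored). Any glycerol or drying sugars must be removed or matched.

This readout is not well established and may not suit other subunits or hosts. Before storing anything, she should verify that inhibition increases with fresh CM3 concentration, using acarbose and a mock purification as positive and negative controls. If it does not, another source of α-glucosidase is the next thing to try.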